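After an hour in labelled carbon dioxide, about a quarter of a maize leaf's malate carries label. You might call that the photosynthetic pool, but it is an upper bound, probably because other pools label slowly as well. Whenever several contributors share a readout, naming it after one exaggerates that one.

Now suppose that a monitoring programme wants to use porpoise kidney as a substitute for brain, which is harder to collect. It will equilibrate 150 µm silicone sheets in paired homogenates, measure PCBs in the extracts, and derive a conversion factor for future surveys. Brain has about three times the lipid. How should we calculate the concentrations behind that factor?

Notice that we again have one readout and want just one of its contributors. PCB in the polymer is our photosynthetic pool, and PCB in lipid absorbed by the polymer is our additional pool. Counting both raises the estimate, and if the organs contribute unequally, we build a sampling artefact into the conversion.

Plant physiologists can separate their pools by timing. We have only an equilibrium endpoint, so we use a balance. You cannot guess the answer from fattiness: sheets gain roughly 0.3% in brain and 0.6% in kidney. Those figures are uncertain, but expect organs to differ twofold or more. Take microbalance weights before exposure and after wiping, rinsing and drying. Before forming any ratio, divide each concentration by 1 + Kf, where K is the lipid/silicone partition coefficient and f the fraction gained by that particular sheet.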